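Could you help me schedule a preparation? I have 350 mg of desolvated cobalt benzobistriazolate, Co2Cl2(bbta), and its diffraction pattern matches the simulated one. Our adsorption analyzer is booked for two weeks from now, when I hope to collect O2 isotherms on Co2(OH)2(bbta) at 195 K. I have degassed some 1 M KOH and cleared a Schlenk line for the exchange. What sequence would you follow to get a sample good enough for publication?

Do the exchange in 1 M aqueous ammonia, giving the powder three 24-hour soaks at room temperature, each in a fresh 350 mL. Filter after every soak. The Schlenk line is not required at this stage.

Your KOH could leave a substantial amount of Co(OH)2 in the sample, adding weight that holds little oxygen. The likely cause is attack on framework cobalt by concentrated hydroxide, which degassing cannot stop. Ammonia keeps free hydroxide over 200 times lower while continually replacing what reacts.

Spend days four to six soaking the solid in water, renewed daily, and carry on if it still tests basic. After a methanol rinse, you should have a yellow-orange powder. Evacuate it for 12 hours at 160 °C and handle it under nitrogen afterward.

Not every group gets the same outcome with these bases, so reserve the second week for checks. Look for Co(OH)2 reflections, measure leftover chlorine, and compare combustion results with the calculated 23.25% C, 1.30% H and 27.11% N. If appreciable chlorine persists, try a fourth soak.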